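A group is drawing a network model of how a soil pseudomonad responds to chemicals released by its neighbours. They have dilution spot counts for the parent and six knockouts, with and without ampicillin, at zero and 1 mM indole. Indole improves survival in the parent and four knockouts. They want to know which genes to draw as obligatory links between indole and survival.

Most people would make the two remaining genes obligatory links. Consider, though, what produces a count.

At antibiotic dose a and indole dose i, write N(a,i) = C × G(i) × S(a,i). Here C is the number plated, G is the fraction forming colonies without antibiotic, and S is relative survival with it. Dividing by N(0,i) cancels C and G. Indole's benefit is therefore

P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)].

A knockout can flatten this function or slide it along the indole axis. Both can give P(1 mM) = 0, so distinguishing them requires varying i.

Choose a for similarly strong inhibition in each strain, then measure P at 0, 0.1, 0.25, 0.5 and 1 mM, enclosing concentrations separately. If it stays flat, try 0.05 mM, 2 mM if tolerated, and adjacent antibiotic doses. Evidence for shifts is qualitative, so search in both directions.

Reproducible protection anywhere means the model needs a route around that gene. Draw an obligatory link, for the tested range, only when the curve stays flat and complementation restores protection.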